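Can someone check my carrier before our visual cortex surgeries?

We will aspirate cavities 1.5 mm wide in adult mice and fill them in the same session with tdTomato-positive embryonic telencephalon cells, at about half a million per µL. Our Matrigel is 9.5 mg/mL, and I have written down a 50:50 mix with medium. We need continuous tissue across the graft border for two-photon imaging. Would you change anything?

Yes, cut the Matrigel to one part in five, for example 4 µL plus 16 µL of cold medium, and resuspend your pellet in the volume needed. At 1.9 mg/mL, this falls below standard firm-gel advice, but with packed cells in a cavity it should set within half an hour. Richer carriers, even 1:2 or 1:3, risk variable grafts and the broken borders you want to avoid. At 1:5, expect smaller grafts, possibly with more vessels. This hasn't held in every lab, so compare two-week borders and areas at 1:3, 1:4 and 1:5 first.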